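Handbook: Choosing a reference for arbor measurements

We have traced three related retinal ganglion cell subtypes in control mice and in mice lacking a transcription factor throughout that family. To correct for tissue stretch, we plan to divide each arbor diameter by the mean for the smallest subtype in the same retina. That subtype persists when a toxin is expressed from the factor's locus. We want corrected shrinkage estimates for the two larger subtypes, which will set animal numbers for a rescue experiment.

1. Test the reference for expression first. Cells can escape ablation while making enough factor to need it. Run fluorescent in situ hybridization on controls, calculate mean intensity minus background per cell, and verify the signal against knockout tissue.
2. Order the subtypes by expression. If diameter follows that order and the smallest has transcript, expect it to shrink too.
3. In that case, abandon the ratio, because it hides shared change. The apparent fraction of diameter retained equals the true fraction divided by the fraction the reference retains. Equal proportional shrinkage would look like no effect.
4. Compare absolute diameters in identically mounted, matched regions, since expression can vary across the retina. Check markers and cell counts to exclude misclassification and loss.
5. Size the rescue experiment from those differences and the variation between animals, because understated effects inflate the numbers required.
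6. Include a graded test of whatever behavior the smallest subtype supports, as it may weaken without disappearing.

Support for this pattern is limited to one factor, so take magnitudes from your own tracings.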